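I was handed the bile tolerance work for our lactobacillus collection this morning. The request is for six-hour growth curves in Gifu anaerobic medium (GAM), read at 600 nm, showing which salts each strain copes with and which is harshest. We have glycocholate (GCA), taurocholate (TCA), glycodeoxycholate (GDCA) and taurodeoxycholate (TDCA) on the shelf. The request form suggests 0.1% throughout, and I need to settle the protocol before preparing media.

A uniform dose looks tidy, but I need every tube to be liquid at the last reading. GAM with 0.1% GDCA, roughly 2 mM, can stiffen little by little until it cannot be sampled. Looking at it during setup would tell me nothing. Neither blanks nor plating would save the run, since I would lack a representative sample. Here is my plan.

1. I will prepare GDCA at 0.05% and GCA, TCA and TDCA at 0.1%, alongside bile-free controls and matching sterile blanks. I see no reason to halve TDCA merely because it is also a deoxycholate. Even a strain that forms precipitate on TDCA agar can be readable in broth.

2. I will pilot every condition for six hours at 37°C, with and without cells, tipping and pipetting hourly. The evidence for solidification is anecdotal, and its timing and mechanism are unsettled, so 0.05% needs confirming with our strains and batch.

3. If anything thickens, I will reject its readings, reduce the concentration and try again. A gel in the sterile tube would point to the medium. A gel only in the culture would suggest acidification or bile salt hydrolysis.

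4. For the real run, I will inoculate equally and read OD600 every hour. After subtracting blanks, I will divide each treated value by its control at that hour and multiply by 100.

5. I will call the result relative turbidity, and check any apparent killing by counting colonies from fluid cultures.

6. To say which salt is harshest, I need equal molar doses, so I will include all four at about 1 mM too.

7. If anyone needs results at 0.1% GDCA or higher, I will find the minimum inhibitory concentration on MRS agar, covering about 0.1–0.75% with five days of anaerobic incubation.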